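Prion levels in cultured mouse brain slices plateau many weeks before neurons disappear. Slices that overproduce prion protein degenerate sooner, and an endpoint adapted from them finds normal slices still intact, leaving a protective drug nothing to prevent.

Rats learning to take nicotine can also be judged prematurely. Some favor the drug lever only when doses cost more presses, possibly because random pressing is sufficient until then. Dropping them early undercounts the learners.

In each case, the quick set a deadline that the slow but capable cannot meet.

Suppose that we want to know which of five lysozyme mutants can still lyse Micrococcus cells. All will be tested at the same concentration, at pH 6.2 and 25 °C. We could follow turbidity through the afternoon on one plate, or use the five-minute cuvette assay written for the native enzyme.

The cuvette assay takes its time limit from an unimpaired performer. Native lysozyme stands where the fast slices and early learners stood, and a sluggish mutant could be written off as dead.

Among pneumococcal endolysins, which also attack cell walls, a mutant can lag for an hour and later match wild type's killing. Lysozyme mutants may have no such lag, so this needs checking.

Choose the plate. Record for at least three hours, a starting figure borrowed from the endolysin, and include enzyme-free cells. A merely slow mutant should eventually fall below that control. If finished curves are sigmoidal, report lag and maximal rate separately. If they fall immediately, measure the steepest slope directly.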